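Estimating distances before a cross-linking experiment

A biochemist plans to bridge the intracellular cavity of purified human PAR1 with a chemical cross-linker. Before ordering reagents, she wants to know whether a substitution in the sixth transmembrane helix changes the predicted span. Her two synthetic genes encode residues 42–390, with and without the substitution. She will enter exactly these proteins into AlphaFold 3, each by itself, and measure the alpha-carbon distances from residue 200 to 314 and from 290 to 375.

Predicted distances come from coordinates that the program builds for all submitted residues together. A flexible segment is given a position along with everything else, and that position can lie in a binding site. When human PAR1 is submitted alone with its whole C-terminus, AlphaFold 3 frequently lodges the disordered tail in the cavity used by G protein and arrestin. Work on that sequence calls for locating the tail and, if it enters, predicting again without it to see whether the widths change.

These two proteins, however, stop at residue 390. That is just beyond helix 8, the short helix after the final membrane crossing, so neither input contains the disordered tail. The ordinary procedure is correct.

The biochemist should generate 100 models of each protein, using 20 seeds with five models apiece. She should take both distances in full-length numbering, remembering that her first residue is number 42, and compare their distributions. Any difference is a hypothesis for the cross-linking experiment to test. She can submit both sequences as they stand.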